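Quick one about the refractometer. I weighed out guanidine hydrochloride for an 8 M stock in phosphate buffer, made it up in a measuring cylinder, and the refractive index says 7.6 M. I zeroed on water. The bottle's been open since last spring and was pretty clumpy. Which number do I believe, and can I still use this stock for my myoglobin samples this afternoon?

Believe the refractometer, and yes, you can use the stock this afternoon. Guanidine hydrochloride is hygroscopic, so some of what you weighed from that clumpy bottle was water. Together with the limited accuracy of a measuring cylinder, that easily explains being 5% low.

The one correction is for zeroing on water, because the phosphate is being counted as guanidine. Read your plain buffer and subtract that from the stock reading at the same temperature. For 50 to 100 mM phosphate, expect the result to drop by roughly 0.05 to 0.1 M, leaving you near 7.5 M. The standard conversion is molarity = 57.147ΔN + 38.68ΔN² − 91.60ΔN³, where ΔN is the difference in refractive index.

Check the pH before taking that final reading, since concentrated guanidine shifts phosphate buffer and adjusting it dilutes the stock slightly. Make sure everything has dissolved, and read the drop promptly so it doesn't evaporate.

Then label the bottle with the measured concentration, keep it tightly capped and recalculate your volumes. Myoglobin unfolds well below this concentration, so you have plenty of range.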